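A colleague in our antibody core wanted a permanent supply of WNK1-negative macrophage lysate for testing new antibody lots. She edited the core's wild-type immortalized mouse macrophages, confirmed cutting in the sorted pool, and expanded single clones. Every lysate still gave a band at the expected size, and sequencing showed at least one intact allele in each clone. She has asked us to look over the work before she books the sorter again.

Most people would try fresh guides, sort sooner and keep the slowest colonies. Those changes are unlikely to help, because her guides already cut and the difficulty probably comes afterward. Macrophages without WNK1 are worse at restoring chloride and potassium, which encourages NLRP3 activation and may eliminate them by pyroptosis before a colony forms.

A negative lysate has no need of an inflammasome, so she should switch to an ASC-deficient parent. One lacking NLRP3 or caspase-1 would serve equally well. If she makes it herself, she should first show that LPS followed by nigericin releases no IL-1β.

She can then repeat the Wnk1 edit and examine three dozen clones, of which several should be null. Sequencing should identify them independently of the antibodies under test. Blots need a gradient gel, overnight cold transfer and a positive lane from the new parent.

This diagnosis is plausible but unproven. Recovering nulls with the same guides, at similar initial editing efficiency, would support it.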